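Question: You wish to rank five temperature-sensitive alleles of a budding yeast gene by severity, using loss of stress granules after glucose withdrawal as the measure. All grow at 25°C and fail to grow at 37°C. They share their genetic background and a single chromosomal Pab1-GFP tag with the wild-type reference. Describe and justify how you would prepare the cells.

Model answer: Differences in reporter copy number can be dismissed, because every strain has the same single tag.

More important is that the reference must share the inactivating treatment. If that treatment mimics the defect, it compresses the whole scale. Pharmacologists face this with PIR3.5, an "inactive" control that, for unknown reasons, kills some leukaemia lines and so obscures killing by the real inhibitor. Here, a wild type with few granules would make mild and severe alleles indistinguishable.

Since an hour at 37°C can inhibit these granules on its own, I would use ten minutes in medium prewarmed to 37°C, starve for ten, and image immediately. Fed and unshifted samples would show whether wild-type induction was preserved. Apparently normal alleles would be retested after an hour at 33°C. Were wild-type foci sparse, I would reduce the heat exposure rather than prolong starvation.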